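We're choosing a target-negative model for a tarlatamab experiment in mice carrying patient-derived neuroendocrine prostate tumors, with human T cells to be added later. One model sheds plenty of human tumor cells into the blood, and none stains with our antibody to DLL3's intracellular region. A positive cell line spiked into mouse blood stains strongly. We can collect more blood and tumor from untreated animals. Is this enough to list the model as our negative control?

People commonly accept a blank stain beside a good spike-in, but that only tests for the antibody's own epitope. Yours lies in the cytoplasmic tail, and tarlatamab binds extracellularly. If this tumor splices its tail differently, your "negative control" could respond, and you might wrongly blame off-target killing. The spiked line makes its own transcripts, so it cannot alert you.

List the model as "cytoplasmic epitope not detected" for now. Collect fresh circulating cells and stain them unpermeabilized with a validated extracellular antibody, ideally against the drug's site. Use tumor-free mouse blood for background. Also run RT-PCR across the tail-encoding region with human-specific primers, and sequence the products from both the model and your positive line. Total expression values won't resolve splice forms.

If the surface stains, choose another control, and if the tail is also altered, splicing is the likely explanation. If neither domain stains and transcript is minimal, low expression is supported, though you should check the tumor too. The splicing explanation is only tentative even in lung cancer, so let these tests decide for your model.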